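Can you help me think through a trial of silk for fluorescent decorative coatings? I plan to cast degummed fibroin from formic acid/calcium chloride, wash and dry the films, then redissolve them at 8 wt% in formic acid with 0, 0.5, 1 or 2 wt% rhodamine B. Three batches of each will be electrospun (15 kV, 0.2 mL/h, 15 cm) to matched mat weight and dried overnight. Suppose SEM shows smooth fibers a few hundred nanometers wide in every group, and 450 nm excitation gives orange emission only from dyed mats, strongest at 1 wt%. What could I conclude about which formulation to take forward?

I want to know whether anything besides dye loading could put 1 wt% on top. Degumming and formic acid can shorten fibroin chains, and leftover calcium chloride would hold water and raise conductivity. Rhodamine B is itself a salt, so it could also alter the jet. But the films are washed, the groups share their processing, and the fibers are similarly smooth and sized at matched mat weight. I see little room for a structural difference large enough to decide the ranking.

Formic acid also acts on the dye. Residual acid protonates its carboxyl group, shifting the spectrum slightly and lowering the yield somewhat. To reorder the mats, retention would have to differ considerably between loadings. Fibers this thin lose most of their volatile solvent during spinning and overnight drying, so I would expect at most a modest, shared effect.

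Then I consider what else the dye does optically. It absorbs weakly at 450 nm, but enough to be excited at these loadings, and the undyed mats rule out silk or scattered light alone as the orange source. When crowded, it forms poorly emitting aggregates and reabsorbs its own light. That readily explains the decline at 2 wt%. I cannot separate those mechanisms from brightness alone, but both are real losses in a decorative coating, so neither undermines the choice.

I would take 1 wt% forward as the brightest tested formulation at this mat weight under 450 nm light, with no evident cost to fiber formation. Doubling the dye gives less light, most likely through concentration quenching, although the exact optimum could lie on either side of 1 wt%. My next tests on that formulation would be fading, rubbing and wetting, since the dye is water-soluble and not covalently attached, and the finished coating may need a sealant.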